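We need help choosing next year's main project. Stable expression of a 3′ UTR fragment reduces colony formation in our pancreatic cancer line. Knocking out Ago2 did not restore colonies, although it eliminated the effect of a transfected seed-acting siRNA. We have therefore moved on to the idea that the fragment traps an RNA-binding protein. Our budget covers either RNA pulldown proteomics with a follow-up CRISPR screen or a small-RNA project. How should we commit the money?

A quick decision for proteomics would treat RNAi as eliminated, and you could spend a year seeking a trapped protein that does not exist. Cells lacking Ago2 can lose their response to transfected siRNAs yet remain sensitive to expressed shRNAs. The remaining Argonautes may be responsible, since seed repression works without slicing. Not every lab sees this, so find out whether your line does before spending.

First, build at least two established seed-acting shRNAs and a scrambled control in vectors comparable to the fragment's. Take them through identical selection and colony assays in parental and knockout cells, beside the fragment and empty vector. Confirm expression. Within each genotype, divide colony counts by those of the corresponding negative control.

Let those hairpins govern the budget. If Ago2 loss restores their colonies while the fragment remains inhibitory, you have evidence against RNAi, and proteomics is a reasonable investment. If they still suppress colonies, you know only what you know today, which is that the fragment does not need Ago2 in this line.

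That second outcome does not establish RNAi, so release money in stages. Remove Ago1 and Ago3 from the knockout, retest the hairpins, and measure Ago4 in case it compensates. Repeat the comparison in a different line. Skip Drosha and Dicer knockouts as exclusion tests, because fragments can still load and seed toxicity can worsen.

Then fund a small sequencing pilot. Use the TNRC6-derived T6B peptide to isolate all four Argonautes from fragment and empty-vector cells. Count fragment-derived reads of 18–25 nucleotides over total reads, identify seeds at positions 2–7, and assay abundant species as siRNAs. If seed-toxicity scores are available, compare enriched with depleted endogenous RNAs for correlative support.

Commit to the small-RNA project if loaded species reproduce the phenotype, especially if broader Argonaute loss rescues both hairpins and fragment.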